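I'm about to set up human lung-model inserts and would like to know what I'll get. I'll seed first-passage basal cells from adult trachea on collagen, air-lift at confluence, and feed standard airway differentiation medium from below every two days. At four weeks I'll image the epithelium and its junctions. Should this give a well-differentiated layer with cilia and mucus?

The usual worry is that primary cells lose their ability to differentiate with passaging, but yours are at first passage.

Your plan also changes conditions the moment the sheet closes, which is costly if a wanted population still needs the earlier conditions to build up. In fetal alveolar cultures, type II cells accumulate after confluence and do so better submerged. Those cultures need 7–14 days under medium before the lift, or they end up with fewer.

Tracheal basal cells, however, make airway epithelium, so you have no alveolar type II population waiting to expand. The ciliated and secretory cells you want develop from the basal layer after the lift, and air exposure favours ciliation.

Go ahead and remove the apical medium at confluence. With your feeding schedule, expect a pseudostratified layer with tight junctions, mucus and beating cilia by about four weeks.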